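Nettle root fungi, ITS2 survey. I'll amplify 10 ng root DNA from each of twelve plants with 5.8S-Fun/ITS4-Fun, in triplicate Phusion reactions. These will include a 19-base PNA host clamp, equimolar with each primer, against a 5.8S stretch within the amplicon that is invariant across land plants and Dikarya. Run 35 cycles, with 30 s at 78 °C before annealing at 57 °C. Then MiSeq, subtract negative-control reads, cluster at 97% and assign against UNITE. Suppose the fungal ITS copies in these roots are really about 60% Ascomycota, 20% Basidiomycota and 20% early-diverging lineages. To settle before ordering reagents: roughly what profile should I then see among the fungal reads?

To recover 60:20:20, I need any loss of amplification to fall about equally on all three groups, so that it cancels in the proportions. Ordinary primer and length biases might shift those figures moderately, but the clamp worries me more. Its target is invariant across land plants and Dikarya, and Dikarya comprises Ascomycota and Basidiomycota. The PNA will therefore bind 80% of the fungal templates just as well as it binds nettle. Early-diverging fungi with mismatches there can escape.

Could the blocking be too weak to matter? At primer concentration, the PNA vastly outnumbers the starting templates, and the 78 °C step lets it bind ahead of the primers in every cycle. As a rough illustration, just tenfold cumulative suppression turns 60:20:20 into 6:2:20, or about 21%, 7% and 71%. Hundredfold suppression gives about 3%, 1% and 96%. I can't weaken it enough to spare Dikarya without also sparing the host, and subtracting negative-control reads won't restore anything.

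I'd therefore expect fungal reads dominated by early-diverging lineages, plausibly 90% or more with an effective clamp, and few Ascomycota or Basidiomycota. The exact figure depends on which early lineages carry mismatches. I wouldn't order this PNA. Since 5.8S-Fun/ITS4-Fun already discriminates against plants, I'd try it unclamped first. If host reads prove excessive, I'd choose a nettle-specific ITS2 target, screen it against fungal sequences, and test a mock community with and without the clamp.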